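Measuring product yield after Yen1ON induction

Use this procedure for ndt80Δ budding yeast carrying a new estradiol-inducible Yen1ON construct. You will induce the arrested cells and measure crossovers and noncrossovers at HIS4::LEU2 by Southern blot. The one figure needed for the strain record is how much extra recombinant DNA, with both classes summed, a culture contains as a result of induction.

Continuing DNA breakage during arrest matters when you assign products, or their crossover bias, to accumulated junctions. This record needs only the net yield, so an ordinary arrest is enough.

1. Split one arrested culture, so that both halves start alike.
2. Add estradiol to one half and vehicle to the other, because products also accumulate without induction.
3. Harvest both together, so that background has equal time to build.
4. Sum crossovers and noncrossovers as a percentage of hotspot DNA, subtract the vehicle total from the induced total, and record the difference.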